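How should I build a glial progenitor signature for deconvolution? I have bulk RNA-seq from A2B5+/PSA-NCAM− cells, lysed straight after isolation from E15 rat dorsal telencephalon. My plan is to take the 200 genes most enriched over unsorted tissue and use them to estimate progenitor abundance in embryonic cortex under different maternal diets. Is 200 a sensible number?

Rebuild the reference before choosing genes, because this signature would largely track neurons. They share that surface phenotype, however tightly you sort, and probably make up three quarters or more of your cells. Evidence for that fraction is limited, so check a new isolate for βIII-tubulin.

Expand the isolate for about a week on fibronectin/laminin in serum-free DMEM/F12, N2 and 10 ng/mL bFGF, with two passages. Neurons die or leave with the discarded unattached cells. Confirm their absence by restaining, then sequence. Culture may shift expression, so validate your signature against single-cell data from fresh tissue.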